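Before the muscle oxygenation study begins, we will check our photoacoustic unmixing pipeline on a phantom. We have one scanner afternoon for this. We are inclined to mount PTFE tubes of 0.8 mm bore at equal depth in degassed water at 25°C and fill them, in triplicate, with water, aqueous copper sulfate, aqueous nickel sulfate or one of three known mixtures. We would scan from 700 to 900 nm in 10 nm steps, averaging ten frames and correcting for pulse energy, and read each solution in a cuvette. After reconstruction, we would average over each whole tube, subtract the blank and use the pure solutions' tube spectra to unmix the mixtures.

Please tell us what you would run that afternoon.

The strongest feature of this design is that the reference spectra come from tubes in the same geometry as the mixtures. Water removes more light toward 900 nm, but at equal depth that loss is shared and should largely cancel. The same goes for acoustic losses in the PTFE wall. The salts do not bleach, so repeated scanning is harmless, and eighteen tube fillings at 21 wavelengths should fit comfortably into an afternoon.

The point I checked most closely is whether the two absorbers would compete for light within a tube. With very concentrated stocks, the near side would shade the far side, and mixture spectra would stop being weighted sums of the pure ones. Molar salt concentrations also alter how efficiently heat becomes pressure, which a cuvette reading would miss. With very dilute stocks, the blank subtraction would dominate instead. There is a usable range between these risks, though. At an absorption coefficient near 1 per centimeter, light falls by only about 8% across a 0.8 mm bore, and the average loss is about half that. I would expect errors of a few percentage points in the recovered fractions, although I am less sure of the noise on your particular scanner.

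Copper absorbs several times more strongly per mole than nickel, so equimolar stocks could bury the nickel contribution. With comparable peak absorption, their shapes should separate well, since nickel is strongest near 720 nm and copper near 810 nm.

I would run the afternoon as you describe, using stocks of about 40 mM copper sulfate and 220 mM nickel sulfate, mixed 1:3, 1:1 and 3:1 by volume. Recovering those fractions within roughly five percentage points would show that acquisition, reconstruction and unmixing work together, while leaving accuracy at depth in muscle for the study to establish.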